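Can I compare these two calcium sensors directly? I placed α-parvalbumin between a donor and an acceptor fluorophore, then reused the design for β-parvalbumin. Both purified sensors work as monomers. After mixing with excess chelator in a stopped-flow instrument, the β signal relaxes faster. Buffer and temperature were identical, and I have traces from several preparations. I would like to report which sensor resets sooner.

Best answer: A hasty comparison can mistake tag damage for an isoform difference when the response depends on an assembled complex. In CaMKII, neighbouring subunits phosphorylate each other to stay active, so tags that disturb one isoform's assembly could shorten its signal.

Your sensors work as monomers, so there is no assembly to lose. Go ahead and fit each trace to F(t) = A exp(−kt) + C, inspect the residuals, and compare k across independent preparations. If β consistently has the larger k, report that it resets sooner under your conditions.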